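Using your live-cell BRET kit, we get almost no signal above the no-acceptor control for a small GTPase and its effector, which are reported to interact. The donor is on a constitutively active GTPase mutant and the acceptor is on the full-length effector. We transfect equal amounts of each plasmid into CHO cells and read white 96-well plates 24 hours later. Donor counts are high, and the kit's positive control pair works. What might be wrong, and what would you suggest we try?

The likeliest problem is too much donor relative to acceptor. A small GTPase often expresses much better than a full-length effector, so unpaired donor swamps the signal. Your working positive control makes reagents and reader settings unlikely culprits.

Cut donor DNA 10-fold and 100-fold, keeping acceptor constant and topping up with empty vector. Include a no-acceptor control at each level, and read at 24 and 48 hours. A ratio that rises as donor falls supports this explanation. Check by western that the acceptor fusion is expressed at full length.

Next comes tag placement, which you can check on your plasmid map today. Most small GTPases need the donor at the N terminus, because a C-terminal fusion blocks prenylation and membrane targeting. If yours is C-terminal, fix that first. Even a bound effector can hold the acceptor beyond BRET's roughly 10 nm range, so try tagging each end with a flexible linker.

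If the signal stays flat, substitute the effector's isolated GTPase-binding domain. A signal there points to distance, autoinhibition or poor expression of the full-length protein. Compare against an inactive GTPase or a binding-deficient effector, since crowding alone can produce some BRET.

Should the domain also fail, test your tagged pair by co-immunoprecipitation. If they bind, swap donor and acceptor. If not, verify the activating mutation and suspect tag interference.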